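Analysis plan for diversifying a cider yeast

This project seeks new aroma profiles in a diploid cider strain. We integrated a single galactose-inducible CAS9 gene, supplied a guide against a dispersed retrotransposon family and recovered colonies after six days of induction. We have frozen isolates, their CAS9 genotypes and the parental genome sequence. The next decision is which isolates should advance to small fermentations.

The usual triage discards isolates without CAS9 as unedited escapers, which here could waste most of our variants. Repeat cutting probably removes the gene itself, sparing cells that have already changed. We will therefore cure the guide plasmid and advance isolates of either genotype, logging the selected loss event separately. We provisionally expect about three alterations each, excluding aneuploidy, much as a brief induction would give. That figure is unverified in this strain, so we will sequence a subset beside clones pulsed for four hours and adopt the pulse if yields match.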